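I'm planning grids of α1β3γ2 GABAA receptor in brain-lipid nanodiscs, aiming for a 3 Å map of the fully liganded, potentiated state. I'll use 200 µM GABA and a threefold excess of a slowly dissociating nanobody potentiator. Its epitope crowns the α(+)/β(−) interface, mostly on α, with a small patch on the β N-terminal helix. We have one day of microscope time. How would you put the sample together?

Most people would ask whether the nanobody covers a GABA entrance, but your epitope lies well away from both. I'd think instead about the fact that you are combining two things that favour the same closed conformation, only one of which has to get inside before it closes. In such mixtures the outcome can depend on which binds first. The outside partner may hold an unfilled site shut, and a concentration that saturates at equilibrium is little help if the sample is frozen before equilibrium is reached.

In your receptor, each β subunit carries loop C, the lid of one GABA pocket. That small patch on the helix is apparently enough to tilt the subunit and lower the lid on its opposite face. With nanobody first, I'd predict that this pocket stays empty while the other fills. The backbone could still look fully activated, so you might report two bound GABA molecules where there is one.

In short, a potentiator added before agonist can probably exclude it from the contacted subunit's pocket without going near that pocket. Support comes from a single nanobody, and entry rates are unmeasured, but the precaution is free. Incubate the receptor with 200 µM GABA, then add the nanobody while maintaining that concentration, and write down both incubation times. Refine without symmetry. Set the contour on the GABA in the uncontacted subunit's pocket, and view the other pocket at the same level, checking that its side chains are equally clear. Build the second GABA only if it has density of its own.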